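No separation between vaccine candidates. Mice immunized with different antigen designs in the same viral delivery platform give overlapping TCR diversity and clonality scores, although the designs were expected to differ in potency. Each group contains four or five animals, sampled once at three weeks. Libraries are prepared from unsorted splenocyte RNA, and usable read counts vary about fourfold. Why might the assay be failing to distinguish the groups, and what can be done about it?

The likeliest problem is that global diversity and clonality are poor measures of vaccine potency. Antigen-specific cells are usually a small minority of an unsorted spleen, and the vector, which all your groups share, may by itself lower diversity about as much as a complete vaccine. Designs could differ severalfold and still give the same scores.

Three other things may contribute:

- Uneven depth distorts diversity estimates, especially richness. Plot each score against read count, then downsample to a common depth, using UMI counts if available. Standardize RNA input next time.
- Four or five mice will reveal only large effects. Eight to ten per group is a better starting point, refined using your observed variance.
- Three weeks may miss the peak. MVA responses usually peak around day 7, whereas adenoviral responses peak nearer two to three weeks. Serial bleeds will locate it without extra animals.

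The quickest way to distinguish an insensitive readout from similar vaccines is an IFN-gamma ELISPOT or intracellular cytokine stain on any frozen splenocytes. Test insert and vector peptides separately, at 1 to 2 µg/ml per peptide, with about 200,000 cells per ELISPOT well. Add whole empty vector to catch responses the peptides miss. If insert responses differ, the repertoire scores were hiding it. If they are equally strong, the dose may be saturating, so compare designs at tenfold and hundredfold lower doses. If only the vector responds, check insert expression.

For the next study, I would rank candidates by that functional assay or tetramer counts, and include naive mice and an empty vector group matched for production, dose, route and schedule. Sequence blood from every group before and after immunization, even if vector ELISPOT responses are weak, since only change beyond empty vector supports an antigen effect. Use sequencing to measure breadth too: sort tetramer-positive or peptide-activated cells, sequence them, and track those clonotypes in the same animal's bulk repertoire. Freeze viable cells from every spleen before lysing the rest.

If only RNA remains, compare V and J usage and the summed frequency of clonotypes above 1%, which may separate groups better than diversity. Also look for clusters of similar TCRs enriched in particular groups, since inbred mice can share motifs despite expanding largely individual clones. Treat those as leads to validate, and don't drop a candidate on the present scores.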